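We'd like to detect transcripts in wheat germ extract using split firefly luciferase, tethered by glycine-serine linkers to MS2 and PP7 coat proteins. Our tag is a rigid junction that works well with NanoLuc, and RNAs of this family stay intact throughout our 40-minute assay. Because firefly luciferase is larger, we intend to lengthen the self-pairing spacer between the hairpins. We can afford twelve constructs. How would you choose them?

Degradation is the first fear with any extract, but your RNAs outlast the assay. I'd concentrate on the fact that you are making space with paired RNA. A duplex can't grow without winding, so objects fixed at its two ends pass alternately into and out of register as it lengthens.

Your objects are the firefly fragments. If you spent all twelve constructs on moderate extensions, most could hold the fragments back to back, and you might abandon a usable enzyme.

With NanoLuc in a rigid four-way junction, adding about 8 nucleotides takes signal to background, and adding about 18 recovers a portion. These probably correspond to a half and a full turn, because a spacer that pairs with itself spends two nucleotides on each 33-degree step. Flexible tethers don't overcome the wrong register, whereas the extra distance in the right one is tolerated at some cost. I suspect that firefly will show a similar pattern, but its peaks can't be calculated, and bulkier fusions can prefer slightly longer spacers.

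Use your present tag and eleven others, adding 2, 4, 6 and so on up to 22 nucleotides. Fold each whole sequence to confirm how many pairs it gains. Titrate the RNA, then compare all twelve at one amount against extract with reporter alone. If register matters, you should see a valley with recovery beyond it. Choose the brightest construct, looking especially among the shortest additions and those from 18 upward.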